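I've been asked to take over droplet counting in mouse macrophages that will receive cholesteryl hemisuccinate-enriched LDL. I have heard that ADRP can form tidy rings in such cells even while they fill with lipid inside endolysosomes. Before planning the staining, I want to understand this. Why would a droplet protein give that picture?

A quick ring count could credit droplets with lipid stored elsewhere. The likely explanation is that the lipid ADRP seems to encircle sits mainly inside endolysosomes. It's also possible that different permeabilizations for ADRP and LAMP-2 favor different populations, with ADRP marking real droplets. Results aren't consistent across labs, so I'll check our cells by staining ADRP, LAMP-2 and Bodipy together, using one permeabilization confirmed to preserve them all. Nothing gets called a droplet before that, and I'll first try counting only structures that have ADRP and lack LAMP-2.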